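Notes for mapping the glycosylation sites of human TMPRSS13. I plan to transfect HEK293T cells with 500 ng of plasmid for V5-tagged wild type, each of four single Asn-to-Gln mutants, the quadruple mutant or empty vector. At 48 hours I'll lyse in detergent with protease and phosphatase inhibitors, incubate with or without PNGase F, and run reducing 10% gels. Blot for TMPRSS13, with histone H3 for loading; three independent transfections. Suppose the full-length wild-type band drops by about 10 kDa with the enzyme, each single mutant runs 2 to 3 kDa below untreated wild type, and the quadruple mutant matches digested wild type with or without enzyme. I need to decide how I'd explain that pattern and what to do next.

I'll start with the arithmetic. An N-linked glycan typically adds about 2 to 3 kDa of apparent mass, so four would account for the 10 kDa removed by PNGase F. Each single mutant loses about one glycan's worth, and the quadruple mutant has nothing detectable left for the enzyme to remove.

Could the glycosylation be an artefact of overexpression in HEK293T cells? For that to overturn the map, these sites would have to be used here but skipped in cells that naturally make TMPRSS13. Yet glycan transfer depends mainly on the sequon and its exposure to the ER lumen, using machinery shared across human cells. Overloading that machinery tends to leave sites empty rather than create new ones. Glycan processing and exact occupancy could differ between cell types, but I have little reason to think the modification itself is artificial.

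I also wonder whether cleavage could mimic the shifts, since this protease can process itself. But I'm comparing full-length bands, and four separate mutations would have to produce similarly small truncations that happen to sum to the enzyme's effect. The quadruple mutant matching digested wild type, and resisting further digestion, makes that very unlikely.

I'd conclude that TMPRSS13 expressed in these cells is N-glycosylated at all four asparagines, and that these account for all its detectable PNGase F-sensitive glycosylation. Next I'd ask what the glycans do, comparing the mutants for surface delivery by biotinylation, for zymogen cleavage, and for substrate cleavage relative to the amount of protein expressed, with a catalytically dead control. Endo H sensitivity would help me tell whether a poorly active mutant is stuck in the ER. Digesting lysate from a line that naturally expresses TMPRSS13 would extend the finding to the endogenous protein, but I don't need that to make the site assignment.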